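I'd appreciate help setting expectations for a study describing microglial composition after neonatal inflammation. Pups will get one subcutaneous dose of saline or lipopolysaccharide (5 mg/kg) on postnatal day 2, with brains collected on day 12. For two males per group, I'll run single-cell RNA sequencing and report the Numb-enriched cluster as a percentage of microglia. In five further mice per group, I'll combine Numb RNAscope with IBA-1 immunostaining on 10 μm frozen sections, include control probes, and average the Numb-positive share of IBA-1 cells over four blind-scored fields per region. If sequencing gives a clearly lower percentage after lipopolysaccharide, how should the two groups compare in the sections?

Single-cell sequencing groups microglia by their overall expression profiles, while RNAscope with IBA-1 scores Numb transcripts in individual cells in place. Both give you a share of the microglial population, and a cluster enriched for Numb should contribute disproportionately to the positive cells in sections.

Lipopolysaccharide could alter total microglial numbers, so might that mislead you? Uniform loss or expansion would leave both percentages unchanged. Selective expansion of other microglia would lower both, and that is a real change in composition, which is what you are describing. It would matter only for a claim that individual cells had switched state.

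You should therefore expect a lower Numb-positive share of IBA-1 cells after lipopolysaccharide than after saline, most clearly in regions where that population is normally common. The percentages need not match the sequencing, because cells outside the cluster can also express Numb, and the difference may be smaller. Use one positivity threshold for both groups and compare the five per-mouse averages in each, which will provide firmer evidence than the two sequenced animals.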